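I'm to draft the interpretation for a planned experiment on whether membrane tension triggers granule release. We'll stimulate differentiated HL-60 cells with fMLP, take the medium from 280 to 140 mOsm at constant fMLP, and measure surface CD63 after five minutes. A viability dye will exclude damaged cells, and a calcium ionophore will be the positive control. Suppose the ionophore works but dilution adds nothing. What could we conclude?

The first thing anyone will ask is whether the assay can detect release, and a working ionophore control answers that.

But that control tests the readout, and nothing tests the input. Between what I do to the bath and what the membrane experiences stands a cell capable of adjusting. When such adjustment soaks up a perturbation, an ineffective treatment looks exactly like an irrelevant variable.

So a flat CD63 signal would tempt me to write that tension doesn't trigger release, and we might drop a correct hypothesis. All I could defend is that this dilution caused no detectable extra release at five minutes.

In stimulated HL-60 cells, 140 mOsm can leave polarity intact and tether force near its starting 38 pN, although small or brief increases aren't excluded. At 70 mOsm the force climbs to roughly 55–60 pN and polarity goes. Nobody has established why, though reserve membrane and volume regulation are candidates. Since other groups get mixed results, I can't assume either outcome for our cultures.

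I'll ask for a pilot with one, two and three volumes of water, all at the same fMLP concentration. We'll inspect leading edges and take paired tether measurements before and five minutes after each shock. Then we'll measure CD63 at the smallest dilution that repeatably raises force, and I'll write about tension only from that condition.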